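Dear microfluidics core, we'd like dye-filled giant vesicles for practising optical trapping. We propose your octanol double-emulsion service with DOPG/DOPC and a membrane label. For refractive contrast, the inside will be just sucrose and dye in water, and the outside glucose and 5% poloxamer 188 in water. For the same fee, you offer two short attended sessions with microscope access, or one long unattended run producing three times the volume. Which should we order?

Thanks for the details. The long run commits you to a composition before anyone has seen what it yields, and yours pairs a standard surfactant level with a medium that lacks a standard ingredient. Changes like that can leave the first stage of a process looking normal while a later stage fails, so volume becomes a poor guide to usable product.

The ingredient is glycerol. When it's left out, droplets made with 5% poloxamer can form nicely and then burst as they shed their octanol. You could receive three times as much oil and spilled dye. We can't predict whether you would, as facilities see anything from dependable vesicles to nearly none, for reasons still unknown.

Please order the two sessions. In the first, we'll make a small amount to your recipe, and you can count labelled membranes that still enclose dye. If there are plenty, the second is simply production. If they've burst, we'll try 0.1% w/v poloxamer outside and 0.02% inside, with 25 mg/mL of 2:1 DOPG:DOPC.

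That recipe comes from just one setup, so look again afterwards, this time for clinging oil as well. Since your solutions are salt-free, we would tackle that with confined flow at about 1 mm/s, then additional lipid or negative charge, and lastly a one-minute centrifugation at 2,000 × g.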